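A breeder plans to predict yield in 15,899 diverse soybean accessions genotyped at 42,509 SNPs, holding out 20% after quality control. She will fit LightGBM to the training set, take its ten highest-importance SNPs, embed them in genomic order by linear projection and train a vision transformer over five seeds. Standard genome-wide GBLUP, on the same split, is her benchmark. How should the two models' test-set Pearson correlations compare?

I would start by comparing how much information each model receives. Both train on roughly 12,700 accessions, but GBLUP sees about 42,500 markers and the transformer sees ten. Soybean has 20 chromosomes and a genome of about a billion bases, so at least half the chromosomes will have no selected marker. If each SNP tags a few hundred kilobases, the ten directly cover well under 1% of the genome, or somewhat more if they lie in low-recombination regions. Yield probably depends on hundreds to thousands of loci, whose small effects GBLUP can sum well with this much training data.

The main risk is therefore that the filter discards too much. The loss will be less drastic than coverage suggests, because a diverse collection has large yield differences associated with ancestry, maturity and breeding history, and LightGBM will favour markers that track them. Still, a tie would require those ten to capture nearly all the predictable variation, including that within groups, which is unlikely for yield.

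Could interactions make up the difference? In nearly homozygous accessions, ten SNPs give about 1,024 possible genotypes, with fewer actually common. Accessions sharing a combination must receive the same prediction, so the transformer can do no better than knowing each combination's true mean yield. It will probably approach that ceiling, but neither embedding nor attention restores the missing markers, and five seeds only address training variability.

She should expect GBLUP to have the higher test correlation, with the transformer respectable but clearly behind. My rough estimate of the gap is 0.05 to 0.15, against sampling error of about 0.01 with 3,180 test accessions. That would mostly reflect the inputs and say little about architecture. To separate the two, she should fit a linear model to the same ten SNPs, then give both methods hundreds to thousands of markers, choosing the number within the training set.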